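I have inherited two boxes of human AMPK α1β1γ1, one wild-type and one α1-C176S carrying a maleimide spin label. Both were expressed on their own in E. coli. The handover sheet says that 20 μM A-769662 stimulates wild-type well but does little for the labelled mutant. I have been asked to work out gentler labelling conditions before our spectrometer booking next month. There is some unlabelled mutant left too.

I need to blot for β1-pSer108 before changing any chemistry. Wild-type should have phosphorylated around half of that site in the bacteria, while C176S probably never phosphorylated it at all. The drug pocket is stabilised by that phosphate, so the label may be innocent.

I will load wild-type and both mutant samples equally, probe pThr172, total α1 and total β1 as well, and use CaMKK2-treated wild-type as my positive control. The evidence behind my expectation is slim, so I want to see it in these batches.

Next I will add AMP together with A-769662. Synergy would tell me that the mutant still works and is still regulated.

For a fair comparison, I will give all three samples CaMKK2 and MgATP until both sites level off, then retest the drug. If the labelled mutant lags behind the unlabelled one at matched phosphorylation, I will revisit the labelling.

I should also reserve some untreated mutant, since it gives me an empty Ser108 site without needing phosphatase.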